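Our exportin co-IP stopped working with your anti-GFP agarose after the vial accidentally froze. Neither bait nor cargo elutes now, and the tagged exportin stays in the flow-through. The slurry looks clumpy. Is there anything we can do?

Unfortunately, the vial most likely needs replacing. Freezing damages agarose beads, and clumping with bait left in the flow-through points to lost binding capacity, which resuspension won't reliably restore.

- To confirm, split one lysate between 25 µl each of this slurry and an unfrozen one, rotate for an hour at 4°C, and blot input, flow-through and eluate. If both fail, remake the lysis buffer and check its pH.
- To keep working meanwhile, use 2 to 5 µg of an IP-grade anti-GFP antibody on protein A/G beads.
- If you saved the flow-through cold, fresh beads may recover the bait, but use fresh lysate for cargo because export complexes dissociate readily.

Store the replacement upright at 4°C, away from the back wall of the fridge, where vials can freeze.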